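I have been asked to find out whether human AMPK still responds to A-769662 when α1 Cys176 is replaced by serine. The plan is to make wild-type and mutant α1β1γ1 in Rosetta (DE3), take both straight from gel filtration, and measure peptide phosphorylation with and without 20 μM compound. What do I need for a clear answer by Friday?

Both proteins would go in untreated. Bacterial C176S lacks detectable β1-Ser108 phosphorylation, whereas wild-type carries roughly 60%, although those levels come from separate preparations and the cause is unsettled. That phosphate stabilises the drug pocket, so I expect a weak response even from a healthy mutant. I'll confirm function with A-769662 plus AMP, which activate it synergistically. Then I'll try treating both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau, checking occupancy by mass spectrometry. I will compare drug responses only once the phosphorylation matches.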